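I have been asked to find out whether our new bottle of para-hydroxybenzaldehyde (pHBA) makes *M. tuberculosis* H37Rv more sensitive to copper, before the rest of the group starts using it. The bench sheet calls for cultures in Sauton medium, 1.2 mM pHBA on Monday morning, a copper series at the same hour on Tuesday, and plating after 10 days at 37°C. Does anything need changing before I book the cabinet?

A day's head start would worry me with methylglyoxal. That aldehyde boosts killing when it goes in with copper, but people find in practice that it protects when given first. With an unfamiliar aldehyde, I would try both timings.

Here, though, I have only pHBA, and Monday to Tuesday gives it the 24-hour lead on which it sensitizes this strain in this medium. A simultaneous arm would add nothing to a check of the bottle. I will follow the sheet as written, with untreated, copper-only and pHBA-only cultures handled on the same days.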